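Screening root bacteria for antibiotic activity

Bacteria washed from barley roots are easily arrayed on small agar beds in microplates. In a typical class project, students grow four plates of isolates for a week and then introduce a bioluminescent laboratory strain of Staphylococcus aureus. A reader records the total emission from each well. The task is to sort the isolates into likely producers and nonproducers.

Deliver the reporter in broth, using 100 µL per well at 5 × 10^5 CFU/mL. The traditional agar overlay can shelter a ring of cells from poorly diffusing antibiotics, and their glow makes a true producer appear negative.

After 24 to 48 hours of humid incubation at 30°C, compare each well with blanks lacking reporter. An isolate qualifies only if its signal does not exceed the blank average plus four blank standard deviations. A well that is merely dimmer does not count, since competition can reduce light without any antibiotic.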